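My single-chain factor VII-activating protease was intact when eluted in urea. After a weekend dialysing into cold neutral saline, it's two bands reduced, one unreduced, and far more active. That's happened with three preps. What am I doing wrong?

Your FSAP is almost certainly autoactivating. Urea holds it inactive, and a weekend in neutral saline lets traces of active enzyme cleave the rest, even in the cold. The two chains remain disulfide-linked, which explains both gels and the activity. Those preps can't be rescued, but they make useful two-chain controls.

For the next one:

1. Keep it in the elution urea and freeze single-use aliquots at −80 °C. Use fresh urea and keep it cold to limit carbamylation.

2. Remove the urea just before use with a cold spin desalting column, or dilute directly into the assay and match the residual urea in controls.

3. If you need a urea-free stock, exchange quickly into acidic buffer, such as 10 mM citrate, 150 mM NaCl, pH 4.5. Check recovery on a small portion, and neutralise only in the assay.

4. Avoid concentrating it at neutral pH, and exclude heparin and nucleic acids, which accelerate autoactivation. A high A260/A280 suggests that you need a nuclease treatment or high-salt wash.

To find your working window, sample at 0, 15, 30, 60 and 120 minutes after neutralising, straight into hot reducing sample buffer. If that window is too short, include aprotinin during handling, remembering that it must be removed for activity measurements. For binding or structural work, a recombinant active-site serine to alanine mutant avoids autoactivation altogether.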